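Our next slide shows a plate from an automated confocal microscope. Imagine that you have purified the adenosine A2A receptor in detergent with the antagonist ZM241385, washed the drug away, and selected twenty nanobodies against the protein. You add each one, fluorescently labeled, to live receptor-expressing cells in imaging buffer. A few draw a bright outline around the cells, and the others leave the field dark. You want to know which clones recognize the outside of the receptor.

Those dark fields cannot tell you yet. A nanobody selected on supposedly empty receptor may grip the outside only when a particular drug occupies the pocket, often the drug you washed away. So image all twenty again with vehicle, ZM241385 itself, an agonist, and two dissimilar antagonists in separate wells. Load the cells with saturating ligand first, starting at 10 µM, and keep it saturating through every rinse and on the microscope. If an outline now appears, while receptor-negative cells given that drug stay dark, you have found an extracellular binder.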